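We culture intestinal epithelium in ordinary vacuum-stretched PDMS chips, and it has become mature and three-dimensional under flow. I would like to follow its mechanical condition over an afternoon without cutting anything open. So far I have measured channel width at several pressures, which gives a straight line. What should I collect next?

Measure how quickly the width recovers after sudden pressure release. PDMS governs your static line, yet mature epithelium can lengthen recovery by around half. Release from 10% stretch, film at least ten frames per second for five seconds, and fit strain after any jump to ε(t) = ε_rest + A·exp(−t/τ_c). Finally, strip the cells and repeat with the pneumatics untouched. A retardation time τ_c approaching that baseline suggests lost integrity. Findings differ among laboratories, so test yours with repeated releases, untreated chips and junction staining.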